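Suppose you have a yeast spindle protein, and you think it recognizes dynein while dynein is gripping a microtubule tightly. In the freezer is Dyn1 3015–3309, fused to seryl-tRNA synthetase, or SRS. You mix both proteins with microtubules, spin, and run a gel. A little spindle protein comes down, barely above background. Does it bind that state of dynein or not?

You cannot tell yet, because you offered it the weak state. Four residues can change how the stalk helices align, and your fragment behaves as the 89:82 register, which can partly conceal an interaction. So replace the stalk: join Dyn1 3097–3220 straight onto SRS's own helices. You should gain about ninefold in microtubule affinity, though that estimate is thinly supported, so measure it. If your protein needs the stalk, use 3019–3309, the 85:82 register, with a K3077C/A3250C disulfide, and leave out reducing agents. Then spin again.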